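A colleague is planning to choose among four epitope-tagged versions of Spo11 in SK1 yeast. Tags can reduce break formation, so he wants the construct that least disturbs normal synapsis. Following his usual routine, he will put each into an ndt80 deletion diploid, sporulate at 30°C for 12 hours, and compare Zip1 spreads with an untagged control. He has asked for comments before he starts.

The main change I recommend is to test the tags with NDT80 intact. A tag that reduces breaks is effectively a spo11 hypomorph, and arrest can flatter such alleles. In BR1919-8B held for 48 hours at 18°C, some severe hypomorphs that normally make rare, partial synaptonemal complex (SC) show some SC in nearly all prophase nuclei. Practical experience is that others respond weakly or not at all, so treating every strain alike does not ensure a fair comparison.

That rescue has not been established for a shorter, warmer arrest in SK1, but he should not assume these conditions are safe. A damaging tag might look acceptable, and the untagged control would synapse fully either way.

The procedure below measures normal synapsis, though no one has compared its ranking accuracy with that of arrest.

1. Sporulate isogenic NDT80 diploids at one temperature, since many spo11 alleles are cold sensitive.
2. Run a time course to find peak SC in SK1, and harvest near it.
3. Stain spreads for Zip1 and Red1, using Red1 to pick out prophase nuclei and roughly match stages.
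4. Score at least 100 Red1-positive nuclei per strain. Record zero or one Zip1 line as no SC, two or more as partial SC, and lines throughout as full SC.

To keep his routine, he should first score the constructs both ways in replicate cultures. Arrested cells must not divide, and in both arms wild type must form full SC while a spo11-null does not. If partial and full scores both agree, arrest is acceptable for these constructs at 12 hours and 30°C. A difference would not reveal its cause, and a modest gain might only reflect fewer early-prophase nuclei. If they differ, he should report arrest separately and choose the tag closest to the untagged control in NDT80 cells.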